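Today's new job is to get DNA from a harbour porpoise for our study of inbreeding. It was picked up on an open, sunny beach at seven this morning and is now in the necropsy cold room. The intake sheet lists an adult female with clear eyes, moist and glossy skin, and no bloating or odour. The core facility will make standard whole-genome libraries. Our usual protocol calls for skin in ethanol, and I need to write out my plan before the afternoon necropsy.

Is there any reason to depart from skin? There would be if this were a mummified carcass. Skin that has spent a long time drying outdoors can give a high yield of short fragments, probably through damage from sunlight and weather. In that case I would rely on deep muscle, frozen without ethanol, and take extra to cover its low yield.

But clear eyes, moist skin and no bloating describe a fresh animal. However sunny the beach, she was not there long enough to dry out and weather. The usual protocol fits, and skin should give me plenty of clean, usable DNA.

1. I will confirm her condition at the table and record it as stage 2, or fresh, on the five-stage scale.
2. I will cut small pieces of skin with a clean blade and trim away the blubber.
3. I will submerge them in plenty of 96% ethanol in labelled tubes. Freezing would also work at this stage.
4. I will bag some muscle for the −20 °C archive, since collecting both tissues is routine when the whole animal is available.
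5. I will digest the skin overnight and finish the extraction tomorrow.
6. I will measure concentration and absorbance ratios, remembering that the ratios become unreliable below about 20 ng/µL.
7. I will assess integrity by automated electrophoresis, because a good yield does not establish fragment length in any sample.
8. I will check amount, purity and integrity individually against the core's requirements, and submit the skin extract if it meets them.

Advice on tissue choice rests on limited evidence, and experience varies among laboratories, so the trace in step 7 will be my own check on this animal. I will tell the necropsy team to sample as they normally do.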